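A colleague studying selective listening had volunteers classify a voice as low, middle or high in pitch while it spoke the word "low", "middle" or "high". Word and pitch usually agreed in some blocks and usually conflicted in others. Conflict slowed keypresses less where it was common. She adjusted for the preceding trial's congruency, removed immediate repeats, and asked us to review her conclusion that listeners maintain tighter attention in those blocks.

That conclusion is premature. A word can retrieve the response made when it was last heard, even several trials ago. Helpful retrievals favour congruent trials in mostly congruent blocks, which can create the entire block difference despite her adjustments.

Before excluding anything, she should locate each word's latest earlier occurrence within listener and block. She should code `match` as +0.5 if that response is required again and −0.5 otherwise, then compare the congruency-by-block interaction with and without it on identical trials. If the interaction disappears, retrieval suffices. Findings vary between laboratories, so she needs this check on her own data.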